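Dear student,

An antibody pull-down is meant to identify a protein's partners by capturing it and seeing what comes along. It is tempting to insist that each partner also capture the original protein. In membrane complexes, many true subunits fail that return test, perhaps because tags are buried or subunits separate during capture.

People who count cell clones by sequencing face something similar. Insisting on near-perfect agreement with the reference genome can eliminate a dominant clone, possibly because its identifying sequence differs from the reference, and the others then look too abundant. Each rule sounds rigorous but asks for something inessential. Now consider your project.

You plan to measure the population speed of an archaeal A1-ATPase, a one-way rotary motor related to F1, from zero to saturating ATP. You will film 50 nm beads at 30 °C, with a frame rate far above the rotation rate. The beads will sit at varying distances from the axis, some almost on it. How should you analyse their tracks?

Because real cases will differ in appearance, choosing the most convincing would exclude one kind wholesale. A visible ring would be your return test or perfect match, and near-axis rotors your casualties. In F1, choosing rings can lose most rotors and lower Vmax by about 20%, though Km and the fit seem sound. I can only suspect this for A1. You also have an added difficulty: readmitted noisy beads lose turns under angle tracking, so the measurement must change too.

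Take the two-sided power spectrum of x + iy for every single bead. Above drift frequencies, divide the forward excess by total power, starting with a threshold of 0.15 and tightening until almost nothing passes without ATP. Read speed from the centre of a Gaussian fitted to forward-minus-reverse power. On clean rings, this should agree with angle tracking. Then compare spectral speeds between rings and the remaining rotors to test for selection bias, and fit your kinetics using all accepted rotors.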